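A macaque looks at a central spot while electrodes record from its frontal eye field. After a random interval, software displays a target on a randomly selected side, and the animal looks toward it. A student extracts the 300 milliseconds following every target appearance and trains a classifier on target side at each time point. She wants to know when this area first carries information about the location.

Question 1: When can the onset of decoding give a false impression of prediction?

It can do so when epochs are selected because they end in a self-timed action. Occasions when the same activity produced no action are lost, and a slowly changing signal keeps the selected classes apart well before the movement. The apparent lead may then reflect only how long the signal remembers its state.

Question 2: Does that apply to her recordings?

It does not. Software determines when and where the target appears, and she keeps the activity following every appearance. The monkey's neural state plays no part in selecting epochs. A rise in accuracy therefore reflects a response to the target, and she needs no simulation of spontaneous dynamics.

Question 3: How should she obtain the latency?

She should proceed with target-aligned decoding, using causal filters and cross-validation across trials. Label permutation, corrected for testing many time points, provides a suitable null. She can report the earliest significant time, noting that detection also depends on noise and the number of trials.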